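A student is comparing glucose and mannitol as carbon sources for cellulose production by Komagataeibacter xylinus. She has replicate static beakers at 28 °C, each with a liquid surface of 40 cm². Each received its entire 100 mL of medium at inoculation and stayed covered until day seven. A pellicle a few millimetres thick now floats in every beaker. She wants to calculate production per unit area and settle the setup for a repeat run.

The calculation follows from where cellulose is made. These bacteria need oxygen, so in still medium they build mainly at the surface exposed to air. As long as one pellicle occupies that surface, new cellulose joins the old.

That continuity can break when medium is added from above. Even about 1 mm daily can submerge a pellicle as it gains weight, and a separate sheet starts at the new surface. Such cultures need their first pellicle anchored in mesh with roughly 1 mm openings, fixed at the starting liquid level.

Her beakers received all their medium at inoculation, so no feed ever covered a pellicle. Ordinary floating culture is right, and the repeat needs no mesh.

Each pellicle therefore represents seven days of accumulation over a known area. She should lift it out, wash away cells and medium with dilute alkali followed by water, and dry it to constant mass. Production per area is dry mass divided by surface area, here grams divided by 0.004 m². Dividing again by seven gives the average daily rate, which she can compare between carbon sources against the spread among replicates.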